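A cereal breeder would naturally assume that leaves frozen identically will reveal winter hardiness whenever they are picked. Yet fluorescence after thawing predicts survival better in late-winter leaves than in freshly hardened ones, possibly because their membranes must first experience real frosts.

Stem cell biologists meet something similar. Given identical instructions to become blood vessel progenitors, cells raised in one medium can convert more completely than cells raised in another, for unknown reasons. In both fields, the specimen's past shows through a uniform test.

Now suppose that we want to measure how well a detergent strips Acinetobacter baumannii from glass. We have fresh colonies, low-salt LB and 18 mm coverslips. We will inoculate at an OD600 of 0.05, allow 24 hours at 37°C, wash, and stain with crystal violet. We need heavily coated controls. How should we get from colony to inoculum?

We have specified the test and left its prelude open, although cells keep their physiological state for a while after their surroundings change. Our starter culture is the leaf's winter, or the stem cell's old medium. Choose it badly and the controls will be thin, leaving little for the detergent to remove.

Analogy cannot tell us which history to choose. You have to know that this bacterium makes much more biofilm on glass after a static starter than after a shaken one, even at equal OD, probably because cell-to-cell signals accumulate in still broth. So put a colony into low-salt LB and leave it unshaken at 37°C for about 24 hours. Mix only at harvest, dilute promptly to 0.05, and seed wells holding upright coverslips, with no shaken subculture in between.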